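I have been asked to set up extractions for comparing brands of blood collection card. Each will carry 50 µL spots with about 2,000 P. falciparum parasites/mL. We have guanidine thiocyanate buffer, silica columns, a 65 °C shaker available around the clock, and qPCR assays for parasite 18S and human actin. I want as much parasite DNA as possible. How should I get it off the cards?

With an open-ended step and a scarce product, I am tempted to give it everything. But yield often climbs to a peak and then falls. A cryogenic mill can grind root more coarsely at full speed than at a moderate rate, possibly because its impactor no longer completes each stroke.

My dial is incubation time, and I happen to know that its far end is bad. Overnight lysis can take parasite DNA at this density below detection, by an unknown mechanism, while human recovery improves. Tuning on actin would lead me straight there, and I might reject perfectly good cards.

I will shake the spots for one hour at 65 °C in 3 M guanidine thiocyanate lysis buffer containing 16.7% isopropanol, at pH 6.0–6.5, and purify directly. Two hours adds nothing for 18S. I will run at least three spots per brand with duplicate reactions, and rank both cards and protocol changes by parasite Ct.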